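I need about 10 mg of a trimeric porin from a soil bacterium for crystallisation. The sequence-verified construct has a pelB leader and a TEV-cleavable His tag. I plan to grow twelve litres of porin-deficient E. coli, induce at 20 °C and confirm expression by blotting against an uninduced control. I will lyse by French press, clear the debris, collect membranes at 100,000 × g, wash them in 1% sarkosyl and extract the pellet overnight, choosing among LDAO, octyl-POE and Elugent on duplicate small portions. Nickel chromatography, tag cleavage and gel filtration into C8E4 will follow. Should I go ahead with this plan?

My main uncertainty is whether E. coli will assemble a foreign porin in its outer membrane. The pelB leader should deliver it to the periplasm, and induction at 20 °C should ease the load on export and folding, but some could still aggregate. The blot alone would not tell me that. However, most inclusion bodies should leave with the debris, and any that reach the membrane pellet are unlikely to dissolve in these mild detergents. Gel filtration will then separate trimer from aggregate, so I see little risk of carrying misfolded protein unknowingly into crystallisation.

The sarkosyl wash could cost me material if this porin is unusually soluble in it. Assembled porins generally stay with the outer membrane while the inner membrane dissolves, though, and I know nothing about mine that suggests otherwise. Staying in the pellet is only half of what I need, since the porin must also come out again. Does my small trial happen before the first step I might be unable to undo? It does not, because the whole batch would already have met sarkosyl. Nothing about my construct could tell me whether that matters. It has been found only by experiment, and on limited evidence, that the wash can make a recombinant porin resist several mild detergents, when direct extraction would have worked. Many porins are unaffected, so this is a risk to test.

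I will grow the twelve litres but keep the total membranes frozen and untreated while I test small portions. Half will receive the sarkosyl wash and half will not, and each will then be extracted with my three detergents. Blotting equal shares of every supernatant and pellet, wash included, will show where the porin goes. Unless recovery after sarkosyl is good, I will extract the bulk directly with the best detergent and purify as planned.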